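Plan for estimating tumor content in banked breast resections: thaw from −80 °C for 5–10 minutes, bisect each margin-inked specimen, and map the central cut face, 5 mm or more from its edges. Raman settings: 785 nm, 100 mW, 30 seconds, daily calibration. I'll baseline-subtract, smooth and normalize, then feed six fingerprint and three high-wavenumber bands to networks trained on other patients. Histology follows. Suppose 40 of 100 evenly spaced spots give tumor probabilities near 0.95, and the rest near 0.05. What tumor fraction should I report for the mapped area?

Let's follow the tissue to the number. Ink goes on the outside, and its pigments could add peaks or fluorescence at 785 nm. But we bisect and measure at least 5 mm from the edges, while most of our signal comes from within roughly a millimeter of the spot. Unless the half is very thin or the blade drags ink inward, little pigment is sampled. A smear should be visible or spectrally obvious, and each miscalled spot moves our answer by only one percentage point.

Next we normalize and classify, which discards absolute intensity and turns each spectrum into confidence in a label. A score of 0.95 does not mean that 95% of that spot is tumor cells. Mixed spots could be pushed into either class, but with sizeable tumor regions these lie mainly along boundaries. Histology will show whether that holds, and whether any benign fibrous tissue was called tumor.

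Finally, even spacing gives each spot equal area. Counting gives us 40 out of 100, and averaging probabilities gives practically the same, 41%. We should report about 40% of the mapped area as tumor by Raman classification, pending histology. That figure describes this mapped face, rather than cellularity or whole-specimen volume.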